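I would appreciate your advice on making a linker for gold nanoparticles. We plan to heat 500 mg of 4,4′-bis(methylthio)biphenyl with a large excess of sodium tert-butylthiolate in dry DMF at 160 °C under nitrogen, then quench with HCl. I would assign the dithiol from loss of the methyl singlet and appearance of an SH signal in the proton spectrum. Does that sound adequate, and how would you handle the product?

That is adequate, and the dithiol is the product to expect. These conditions do remove a sulfur from 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl, leaving the other as the bridge of a dibenzothiophene. In that substrate, however, the sulfurs are ortho to the biaryl bond. Yours are para, at opposite ends of the molecule, so neither can bridge the rings and no special sulfur count is needed.

Run the reaction until a quenched aliquot shows no SMe singlet near δ 2.5. Cool the flask in ice and acidify slowly in the hood, venting through a bleach trap to catch the tert-butyl thiol. Collect the solid, wash it with degassed water, and dry it under vacuum.

In CDCl₃, look for an SH singlet near δ 3.5 that integrates to two protons against eight aromatic protons in the usual para-substituted pattern. Limit exposure to air, since aromatic thiols can oxidize to disulfides. With that spectrum in hand, store the linker under nitrogen and use it for your nanoparticles.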